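How much should I trust a check that passes? I have been reading about blood cultures that trigger an alarm but look empty under two different stains. Yeasts often grow from those that prove positive, possibly because the sampled drops contain none of their sparse, clumped cells. Both stains need the organism to be on the slide.

I also read about networks that estimate dye proportions. Trained on sums of pure-dye measurements, they score beautifully on further sums and can fail on real mixtures, probably by relying on spectral details that mixing does not preserve. In both cases, the check is exposed to the fault it ought to catch.

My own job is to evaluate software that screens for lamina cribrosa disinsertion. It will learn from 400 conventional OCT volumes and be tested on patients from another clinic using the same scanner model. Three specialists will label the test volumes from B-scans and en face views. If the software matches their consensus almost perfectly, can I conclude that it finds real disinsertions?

My specialists resemble the two stains, since each can judge only what the sample contains. My test set resembles the extra sums, since it is made in the same way as the training set. All these images capture one polarization component, and birefringent sclera can make an intact laminar edge dark across slices and en face. Software and specialists could agree on that band, and I would score the error as a success. I could claim agreement with experts, but might overstate anatomical accuracy.

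I need reference labels from polarization-independent imaging. I will have flagged test eyes rescanned with two balanced orthogonal channels, find each gap in |E1 + E2|², and examine the identical slice in |E1|² + |E2|². Gaps that fill in will count as false positives, and unshadowed survivors as supported defects. Without rescans, I will describe the output as suspected defects, with birefringence artifact not excluded.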